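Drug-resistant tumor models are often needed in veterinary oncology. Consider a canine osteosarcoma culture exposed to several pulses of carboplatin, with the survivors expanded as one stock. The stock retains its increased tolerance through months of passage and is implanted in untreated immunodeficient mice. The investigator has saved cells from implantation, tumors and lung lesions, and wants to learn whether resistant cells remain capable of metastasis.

Lung lesions alone cannot settle this question. A persistently tolerant stock may still harbor many parental-like cells, which can found almost every lesion. The investigator should first find an inherited feature of the resistant population, such as a distinct DNA-content peak, supported by a copy-number difference. That population's fraction of canine tumor cells is then measured in the implanted stock and compared with its fraction in each lesion. Metastasis is attributed only to the populations found there. If resistant cells are missing, their ability to spread alone remains untested until they are purified, reassayed and implanted separately.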